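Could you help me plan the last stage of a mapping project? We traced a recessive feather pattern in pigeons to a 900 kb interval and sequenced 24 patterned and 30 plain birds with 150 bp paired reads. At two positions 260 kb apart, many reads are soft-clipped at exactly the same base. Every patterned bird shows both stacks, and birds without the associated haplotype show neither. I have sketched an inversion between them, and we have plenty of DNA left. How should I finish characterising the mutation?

An aligner can only place reads on sequence that the reference contains. If patterned birds have extra DNA, its reads may settle on a short matching repeat elsewhere and be clipped where the match ends. That produces a sharp stack, only in carriers, at an intact site. Your inversion could therefore be a single insertion, so set the sketch aside and proceed as follows.

1. List every stack in the 900 kb as a candidate site, with its mate and supplementary alignment positions.

2. Search the aligned and clipped portions against the genome. Be suspicious of short anchors, a repeat shared between sites, or tails that match nothing.

3. Most importantly, amplify each site separately by long-range PCR in birds of both genotypes, and sequence the products with long reads. Put primers in cleanly aligned flanks and allow for products many kilobases longer than predicted. Use homozygotes, since a short allele can outcompete a long one. A site that matches the reference in patterned birds is probably intact.

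4. Build a consensus of the new allele, correct it with your short reads, and splice it into the reference where its flanks belong. Adjust the junctions until carrier reads cross them unclipped.

5. Remap all the birds and revisit every site. This is the decisive check, because a complete explanation clears the distant stack too. Noncarriers should now show a deletion. Surviving stacks suggest an assembly error or another variant.

6. Genotype from depth and junction reads on the amended reference, watching for alleles of intermediate length. Fit that genotype as a covariate and see whether it absorbs the association. Causality will still need functional tests.

7. Examine related species before naming the event, since the reference may have lost ancestral sequence.

Your stacks may prove to be real breakpoints. Until they are verified, report only that trait-associated clipped reads map there.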